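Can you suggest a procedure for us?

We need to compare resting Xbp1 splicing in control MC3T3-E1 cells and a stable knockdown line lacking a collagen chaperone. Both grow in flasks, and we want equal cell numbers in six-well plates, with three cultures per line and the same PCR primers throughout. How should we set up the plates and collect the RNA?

Equalising numbers means handling both lines before asking how they behave at rest. Cells can react to such routine steps, and two strains need not react equally. Candida mutants unable to make trehalose, for example, die during ordinary saline dilution, probably of osmotic shock, so colony counts understate how many were alive.

Replating is the corresponding step for you. An early sample would overstate resting splicing in your controls. If the knockdown alters spreading, which I can only suspect, it might also create or conceal a difference that you would attribute to protein folding.

In MC3T3-E1, passaging is enough to induce marked splicing as cells attach and flatten, whether or not trypsin is used. Expect the peak near six hours and baseline by 24. Seed both lines together on identical plastic, leave them at least 24 hours, and lyse them in their wells while subconfluent. Compare each with its own 48-hour undisturbed culture, and lengthen the wait for both if either still reads higher.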